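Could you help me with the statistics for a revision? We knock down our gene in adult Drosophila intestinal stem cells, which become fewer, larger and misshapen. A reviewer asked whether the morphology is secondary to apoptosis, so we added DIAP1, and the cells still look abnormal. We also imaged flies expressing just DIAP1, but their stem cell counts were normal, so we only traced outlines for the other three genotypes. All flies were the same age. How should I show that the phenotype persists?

The guts you left untraced are the ones your answer depends on. Normal counts do not guarantee normal morphology, because DIAP1 can increase the size of these cells while leaving their number unchanged. Larger cells also tend to be more convoluted, even in controls, so DIAP1 might account for much of what you still see. This has not been widely tested, but your images let you check it.

First, trace the DIAP1-only cells exactly as you did the rest, and use your counts to confirm that DIAP1 protects knockdown cells from loss. For every cell, collect area, major axis divided by minor axis, and form factor, which is 4π × area/perimeter². The axis ratio helps you see when a low form factor just reflects a long cell.

Then settle size by overlaying the four area distributions. You can argue for apoptosis-independent enlargement only if knockdown plus DIAP1 goes beyond DIAP1 alone. If they are similarly enlarged, tell the reviewer that this experiment cannot decide.

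For shape, graph form factor against area and compute a Spearman coefficient within each genotype. If sizes differ and shape follows size, keep cells from a range that all genotypes share. Make sure no group sits mostly at one end, and list how many cells each contributes, since controls may supply few large ones. Avoid just subtracting the DIAP1-only average, as size may matter more under knockdown.

From the retained cells, take one median per gut. Use Mann–Whitney tests to ask whether knockdown plus DIAP1 is worse than DIAP1 alone, and whether it is better than knockdown alone. Shift the cutoffs to see whether the answers hold, and include the all-cell analysis, since your gene may truly affect size.

If the matched defect remains and DIAP1 leaves it essentially unchanged, reply that apoptosis is probably not its main source, although other kinds of cell death could contribute.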